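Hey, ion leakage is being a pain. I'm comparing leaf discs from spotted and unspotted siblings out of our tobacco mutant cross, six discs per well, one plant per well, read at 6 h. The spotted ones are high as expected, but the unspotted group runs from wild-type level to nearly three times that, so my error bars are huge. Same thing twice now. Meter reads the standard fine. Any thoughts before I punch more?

I'd suspect your unspotted group is a mix of genotypes. Heterozygotes, or mutants that haven't spotted yet, could leak more while looking normal. Check whether the same plants were high both times, then genotype them, or tag them and watch for spots. Trypan blue can reveal microscopic lesions.

The other likely cause is sampling. Use the same leaf position, avoid veins, punch with a sharp borer and rinse the discs in deionised water for 30 minutes before starting. Afterwards, boil, cool and reread them to express leakage as a percentage of total.

To tell these apart, run three wells each from a few high, low and true wild-type plants. If wells from one plant disagree, it's handling. If they agree, the plants really differ, so group by genotype or score their selfed progeny.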